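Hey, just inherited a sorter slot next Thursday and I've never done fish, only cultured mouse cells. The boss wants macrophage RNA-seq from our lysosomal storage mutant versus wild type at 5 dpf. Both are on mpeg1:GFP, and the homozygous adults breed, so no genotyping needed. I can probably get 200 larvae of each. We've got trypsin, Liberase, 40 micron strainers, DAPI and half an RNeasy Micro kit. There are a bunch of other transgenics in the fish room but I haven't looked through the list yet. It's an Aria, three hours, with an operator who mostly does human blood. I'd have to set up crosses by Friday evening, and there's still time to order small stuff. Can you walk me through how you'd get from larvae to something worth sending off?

I'd make Thursday a pilot, because mpeg1:GFP also labels metaphocytes, dendritic-like cells, NK-like cells and neutrophils. They express mpeg1.1 themselves, so GFP gating keeps them, and shifting proportions can mimic regulation. Check the fish list for a red macrophage reporter like mfap4 for later double-positive sorts, validating that contaminant markers (epcam, flt3, eomesa, mpx) drop by qPCR. Otherwise, use single-cell sequencing or call the libraries mpeg1-positive cells.

Aim for three or four pools of 50 larvae per genotype from separate clutches. Cross Friday evening for Saturday embryos, including nontransgenics for gating, since storage mutants can autofluoresce green.

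Rehearse beforehand. Anesthetize, mince and digest in 0.25% trypsin/EDTA with about 100 µg/mL Liberase at 30°C for 15 to 25 minutes, pipetting every five. Quench with cold 10% serum, spin at 300 g for five minutes, resuspend in PBS with 2% serum, strain and add DAPI.

Request the 100 micron nozzle and gate live singlets on GFP versus PE to separate autofluorescence. Alternating genotypes, collect 2,000 to 5,000 cells into 350 µL RLT with mercaptoethanol, then freeze. Extract together with DNase, check on a Pico chip (RIN above 7), and request low-input libraries.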